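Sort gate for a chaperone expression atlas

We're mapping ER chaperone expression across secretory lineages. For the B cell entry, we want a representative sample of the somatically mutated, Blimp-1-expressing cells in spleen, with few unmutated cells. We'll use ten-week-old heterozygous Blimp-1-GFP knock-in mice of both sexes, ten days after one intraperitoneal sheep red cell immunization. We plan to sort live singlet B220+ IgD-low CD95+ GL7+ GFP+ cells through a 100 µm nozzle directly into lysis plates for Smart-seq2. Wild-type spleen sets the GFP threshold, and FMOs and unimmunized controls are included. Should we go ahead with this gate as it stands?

Start by comparing the cells you want with the cells those markers describe. B220+ IgD-low CD95+ GL7+ defines germinal centre B cells, which is a sensible way to enrich for mutation, and day ten after sheep red cells should give you plenty of them. Some will still be unmutated that early, but timing alone would not make me change the experiment.

The reporter also seems serviceable. The knock-in disrupts one Blimp-1 allele, but heterozygotes make plasma cells, and wild-type spleen is the right reference for autofluorescence. Likewise, a 100 µm nozzle and direct lysis are gentle enough for large secretory cells and limit the opportunity for handling to induce chaperone transcripts.

What worries me is the intersection of GFP with the germinal centre markers. As Blimp-1 rises, it shuts down the B cell programme, and cells lose GL7, reduce B220 and leave the germinal centre. They keep their mutations. Much of your target population should therefore be plasmablasts and plasma cells outside this gate. Inside it, you would collect a rare, mostly GFP-dim set of early precursors, along with any false positives. Because ER expansion and XBP1-driven chaperone expression build during that same transition, the atlas would risk substantially understating the lineage's secretory machinery. Your FMOs and unimmunized controls could all look perfect without revealing this.

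Simply taking every GFP-positive cell has its own cost, since spleen contains many unmutated extrafollicular and natural IgM secretors. Surface markers will not cleanly remove them, and excluding IgM would discard some mutated cells. Fortunately, Smart-seq2 covers the abundant immunoglobulin transcripts, so you can determine mutation status for each cell.

I would change the gate, and I am quite confident about that. Sort live singlet GFP+ cells across the dim and bright range, recording B220, GL7, CD95 and CD138 by index sorting without requiring them. Then reconstruct the V regions and retain convincingly mutated cells, running one plate first to learn how much oversampling you need.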